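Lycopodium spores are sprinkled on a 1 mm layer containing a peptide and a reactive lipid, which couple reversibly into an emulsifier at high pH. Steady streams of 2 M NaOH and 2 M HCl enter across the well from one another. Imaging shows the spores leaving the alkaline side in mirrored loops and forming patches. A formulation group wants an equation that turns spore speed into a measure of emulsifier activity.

Consider a layer of depth h, width L and viscosity μ. A horizontal density difference creates a pressure gradient that varies with depth, while a tension difference pulls on the surface. Solve μ∂²u/∂z² = ∂p/∂x with no slip at the floor and zero net flux. The surface speed has two contributions, with magnitudes

u(density) = Δρgh³/(48μL) and u(tension) = Δγh/(4μL).

They are equal when Δγ = Δρgh²/12. For these feeds, Δρ is about 50 kg/m³ before dilution, equivalent to 0.04 mN/m. That looks small, but the tension difference sustained in a well can be equally small, whatever separate samples show. One speed cannot determine both terms, and the real geometry makes direction unreliable.

Therefore remove the product while retaining the feeds. Omit the peptide, then the lipid, at constant depth and flow. Compare two-minute velocity averages and, independently, patch formation. Loops surviving both omissions cannot simply be converted into emulsifier activity, although patches that vanish do implicate it. The density explanation remains unproven until you match feed and bath densities and see whether the loops weaken.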